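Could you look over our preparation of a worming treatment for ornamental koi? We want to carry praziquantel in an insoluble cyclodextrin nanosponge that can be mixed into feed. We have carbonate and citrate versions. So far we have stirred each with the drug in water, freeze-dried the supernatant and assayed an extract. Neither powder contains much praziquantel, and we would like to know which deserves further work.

Reload both from ethanol before choosing. Water encourages binding in the cavities, but dissolves little praziquantel, and probably only dissolved molecules can get into the network. Your work-up also throws away any carrier that settles. Changing both solvent and recovery can give something like ten times the loading.

First wet a little of each polymer with absolute ethanol, and set aside any that dissolves or becomes sticky. Prepare a clear 10 mg/mL praziquantel solution in ethanol, add carrier at 5 mg/mL, and stir for 48 hours at room temperature away from light. Filter, then dry the solid for about three days at 25 °C. Expect most of the drug to stay in the filtrate.

Extract and assay the powder, reporting 100 × drug mass / carrier mass. That figure includes surface deposits, so compare with a physical mixture, looking for an absence of crystals and of burst release.

Experience with this approach is limited. Run water and 50% ethanol alongside, filter them too, and pick the polymer and solvent by measured loading.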